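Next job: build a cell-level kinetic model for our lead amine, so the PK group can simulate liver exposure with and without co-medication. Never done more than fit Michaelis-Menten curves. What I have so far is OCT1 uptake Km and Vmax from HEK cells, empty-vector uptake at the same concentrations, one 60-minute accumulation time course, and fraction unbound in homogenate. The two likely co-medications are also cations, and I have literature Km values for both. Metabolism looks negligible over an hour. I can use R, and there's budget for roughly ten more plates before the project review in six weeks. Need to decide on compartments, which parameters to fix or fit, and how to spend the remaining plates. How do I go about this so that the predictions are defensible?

I'd start with two compartments, medium and cell, linked by saturable OCT1 transport and bidirectional passive diffusion, with rapid intracellular binding. Fix cell volume and dilution-corrected fraction unbound, and omit metabolism. Fit Km, Vmax and passive clearance to all raw OCT1 and empty-vector data together, using rxode2 with nlmixr2 and proportional error.

Homogenate misses lysosomal trapping, so add a lysosomal compartment if 20 mM ammonium chloride clearly reduces accumulation. Test reversible OCT1 transport against washout data, because an uptake-only model can overpredict accumulation. Let co-medications affect influx and efflux separately. A second OCT1 substrate can slow efflux even well below its uptake Km, possibly by blocking from inside, so competition at uptake alone could predict the wrong direction. This depends on the pair and may be weaker in hepatocytes.

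Spend three plates on uptake and washout time courses at three concentrations, on separate days, including empty-vector and ammonium chloride wells. Add washout wells with each co-medication, sampling at 0, 0.5, 2, 5 and 10 minutes, and fit an efflux interaction only if retention differs from buffer. Use three plates for co-medication IC50 curves, with your amine well below Km and a 30-minute preincubation arm, since literature Km values are unreliable substitutes for Ki. Keep any negative inhibition values. Use two for human hepatocytes with and without an OCT1 inhibitor, to scale to liver and check metabolism, which HEK cells largely lack. Keep one for repeats and one for a combination experiment that you predict beforehand.

Simulate the design first, then check profile likelihoods after fitting to see which parameters the data constrain. Give the PK group unbound parameters with uncertainty, and flag biliary efflux as untested, since inhibiting it could raise liver exposure. If hepatocytes are unavailable, scale by OCT1 abundance and present a range.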